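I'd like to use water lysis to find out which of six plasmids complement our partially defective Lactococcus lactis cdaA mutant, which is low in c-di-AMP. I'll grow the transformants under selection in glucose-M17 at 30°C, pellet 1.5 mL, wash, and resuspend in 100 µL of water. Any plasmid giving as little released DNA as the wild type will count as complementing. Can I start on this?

You are scoring a gene's contribution after the cells have been fed in a way that might compensate for it. What nutrition establishes can remain long enough to obscure a genetic defect. Mouse geneticists meet this with Stra6, a protein induced by dietary vitamin A. If animals eat ordinary chow before the responsible receptor is deleted, much of the expression remains for weeks, possibly as old protein, and the receptor looks less important than it is.

Glucose-M17 is your chow. The mutant can stay fairly stable in water after growing in it, so a useless plasmid could pass as a cure. The likely reason here is the turgor that cells bring to the shock, though that hasn't been measured.

Change the last culture before you screen. Unsalted glucose-yeast extract broth brings out the lysis that glucose-M17, heart infusion or added NaCl can suppress. Per liter, use 13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4. Inoculate at 1:100 from your glucose-M17 starters, maintain selection, and harvest near an OD600 of 0.5.

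Include the empty-vector mutant twice, once unsalted and once with 0.2 M NaCl as a rescue control. Score the plasmids only when the unsalted empty-vector lane is clearly brighter than the wild type's.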